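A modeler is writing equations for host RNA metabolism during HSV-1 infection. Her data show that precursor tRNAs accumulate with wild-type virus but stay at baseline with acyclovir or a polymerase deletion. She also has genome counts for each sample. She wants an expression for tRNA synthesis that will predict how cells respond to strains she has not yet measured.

The usual choice is to make synthesis depend on genome amplification, but these data cannot separate amplification from viral expression.

Let viral RNA be roughly V = G × r, where G is genome number and r is RNA accumulated per genome. Both polymerase blocks reduce G and hence V. Models driven by either variable therefore predict the observed loss.

Separating them requires low G with high r. An existing ICP4 mutant supplies this, because it cannot replicate but overproduces immediate-early RNA. Add it, verifying flat genome counts by qPCR. For every condition, including acyclovir, spike equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and estimate V = viral reads / spike-in reads × 1,000,000. Library size is an unsuitable denominator because host shutoff varies.

If two assays show that the mutant induces precursors, discard any equation that makes amplification obligatory. A function of V is then a candidate, although its support is only correlational and no threshold is established. If the mutant fails and has less RNA than inducing infections, the models remain unresolved.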